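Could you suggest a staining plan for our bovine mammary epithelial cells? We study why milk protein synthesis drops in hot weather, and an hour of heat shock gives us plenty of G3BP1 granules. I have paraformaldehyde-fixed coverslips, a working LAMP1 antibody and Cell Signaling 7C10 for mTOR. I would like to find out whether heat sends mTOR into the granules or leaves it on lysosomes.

Use two mTOR antibodies, because 7C10 shows the lysosomal pool and could leave granules blank even if they contain mTOR. Obtain one that detects it in granules, such as Santa Cruz sc-1549-R. As both are rabbit, stain parallel coverslips from heated and control cultures, pairing 7C10 with LAMP1 and sc-1549-R with G3BP1. Judge each against its own nearby cytoplasm, without comparing brightness between antibodies. This distinction comes from qualitative arsenite observations, so include arsenite-treated cells and confirm both signals by mTOR knockdown in your bovine cultures.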